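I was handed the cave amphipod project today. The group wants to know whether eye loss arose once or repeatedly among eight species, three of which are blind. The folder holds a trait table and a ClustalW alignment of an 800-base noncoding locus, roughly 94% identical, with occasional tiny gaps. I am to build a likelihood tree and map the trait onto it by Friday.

The count of eye losses hinges on whether the blind species group together, so I chiefly need topology.

I am tempted to model the indels for extra signal. But where did these columns come from? ClustalW can pack unrelated bases together even at this similarity, and a column-wise indel model would read that packing as ancestry. Its whole advantage could turn into a slight deficit, and one false grouping could become our claim of a single origin.

I will therefore map eyes onto a tree built with gaps as missing. If they later want relative branch lengths, I will reconsider, since the indel model can keep its lead there.

The expected margin is small and comes only from limited simulations. To check it, I will simulate similar loci, ungap them, rerun our ClustalW command, and compare how often each treatment recovers the generating tree. Those realigned results will decide. I will also map the trait under both treatments, and if the counts disagree, I will report the question as unresolved.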